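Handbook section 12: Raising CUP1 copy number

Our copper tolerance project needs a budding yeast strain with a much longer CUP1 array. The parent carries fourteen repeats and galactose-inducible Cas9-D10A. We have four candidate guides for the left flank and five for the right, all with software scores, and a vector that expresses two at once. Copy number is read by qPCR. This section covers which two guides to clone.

1. Measure each guide's solo copy gain per generation in this strain, because position affects strength and software predicts it poorly.
2. Pair a strong guide with an opposite-flank partner having roughly a third to half its rate. Two strong nicks can be less than additive or fail outright.
3. Also try a weak partner, since a nearly inactive guide can multiply the strong one's effect.
4. Compare pairs with solo and no-guide controls in triplicate, and keep the largest absolute gain. Few pairs have been tested, so no best ratio is established.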